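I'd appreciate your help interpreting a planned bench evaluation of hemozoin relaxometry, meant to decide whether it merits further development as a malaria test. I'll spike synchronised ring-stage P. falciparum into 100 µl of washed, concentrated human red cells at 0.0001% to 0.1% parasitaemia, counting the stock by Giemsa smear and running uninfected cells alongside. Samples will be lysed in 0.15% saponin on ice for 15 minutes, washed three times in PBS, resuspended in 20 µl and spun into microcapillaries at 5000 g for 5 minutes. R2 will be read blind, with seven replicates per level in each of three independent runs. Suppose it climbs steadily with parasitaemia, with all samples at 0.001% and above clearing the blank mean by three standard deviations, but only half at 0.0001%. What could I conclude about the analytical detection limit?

Let's first turn the percentages into parasites. If 100 µl of concentrated cells holds roughly a billion red cells, then 0.001% is about 10,000 parasites and 0.0001% is about 1,000. Chance sampling of parasites can't explain missing half the lowest samples, so we are seeing their signal overlap the cutoff. In blood with five million red cells per microlitre, those levels correspond to about 50 and 5 parasites per microlitre.

Next we ask what the preparation relies on. Saponin needs cholesterol-containing red cell membranes, and washing needs haemoglobin to dissolve while hemozoin sediments. Our material meets both conditions. Whole blood adds plasma, which can consume some saponin, and white cells and platelets, which add debris. However, patient cells can also be washed and have their buffy coat removed. Any remaining interference is a matter for later validation and cannot alter a limit measured in washed cells against matching blanks.

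Relaxometry also relies on pigment, and rings contain much less than mature parasites. They are the appropriate stage, since they dominate circulating falciparum infections, but cultures can carry over mature forms or free hemozoin. As a rough example, 2% mature forms with twenty times the pigment would add about 40% to the signal, which is small beside our tenfold dilution steps. Shifting the result by a whole step would require about 90% of the pigment to be carryover. That is unlikely in a clean, well-synchronised stock, and we can record ring age and look for stray pigment on the counting smear.

We can conclude that the analytical limit for reliable detection lies above 0.0001% and at or below 0.001% for cultured rings in washed red cells. We would report 0.001%, roughly 50 parasites per microlitre of blood, as the lowest tested level consistently detected, with 21 of 21 positive. That supports further development, starting with intermediate dilutions to locate 95% detection and then patient samples to establish clinical sensitivity.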